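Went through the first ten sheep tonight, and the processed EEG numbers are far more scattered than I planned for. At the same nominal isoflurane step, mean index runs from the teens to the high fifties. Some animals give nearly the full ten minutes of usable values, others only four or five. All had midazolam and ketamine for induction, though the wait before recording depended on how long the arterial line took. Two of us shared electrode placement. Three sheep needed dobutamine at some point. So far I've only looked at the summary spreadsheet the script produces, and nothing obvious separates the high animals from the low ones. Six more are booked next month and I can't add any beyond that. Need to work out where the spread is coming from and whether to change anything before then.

Start with the raw traces from the two highest and two lowest sheep. I suspect the monitor is misreading or rejecting burst suppression in some, which could explain both the spread and the missing minutes.

1. Compare the traces with the index, suppression ratio, EMG and artifact flags. If they disagree, score the waveforms directly.
2. Check which rows the script drops, and whether missing values become zeros. SedLine sometimes flags suppressed EEG as artifact in dogs, though your setup may differ. If dropped stretches are nearly flat with low EMG and acceptable impedance, rerun with them included, since losing the deepest minutes makes a sheep look lighter.
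3. Plot each sheep's index against time since ketamine, which can raise it.
4. Then check measured end-tidal isoflurane, blood pressure, dobutamine timing and who placed the electrodes.

For the remaining six, keep the drugs and steps unchanged so you can pool all sixteen. Standardize electrode landmarks, fix the wait at a time that accommodates a slow arterial line, and save raw EEG. If the traces truly differ, report the spread as biological.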